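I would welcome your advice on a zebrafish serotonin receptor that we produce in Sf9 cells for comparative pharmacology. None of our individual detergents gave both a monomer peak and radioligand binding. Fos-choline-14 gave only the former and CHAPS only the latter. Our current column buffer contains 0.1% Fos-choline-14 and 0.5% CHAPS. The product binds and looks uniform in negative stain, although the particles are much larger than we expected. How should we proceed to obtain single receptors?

Those particles are probably oligomers, which can look uniform and bind perfectly well. Your fivefold excess of CHAPS is the first thing to change. You need not hold it near its critical micelle concentration of 0.5%, as it can protect the receptor as a minor addition to Fos-choline-14 micelles.

1. Start from fresh membranes, with 1 µM ligand and cholesteryl hemisuccinate at one tenth of the detergent weight in all buffers.
2. Solubilize with 0.25% Fos-choline-14 and only 0.1% CHAPS (w/v).
3. Carry 0.1% of each through affinity purification and sizing. Resist lowering Fos-choline-14 further, since it should match or exceed CHAPS by weight.
4. Measure binding specifically in the monomer fractions, and confirm on new grids that the particles are smaller.
5. If necessary, run a CHAPS series at constant Fos-choline-14 and adopt the lowest level that supports monomer binding.

This recipe rests on one receptor, MT1, and the effects of ratio and total CHAPS have not been separated. Step 4 will tell you whether it transfers to your fish protein.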